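When two quantities feed one measurement, leaving one out hands its effect to the other. In brain white matter, regions with less orderly fibres also tend to contain less myelin. Regress the diffusion MRI signal on disorder alone, and the slope includes a density effect that can point to the wrong tissue explanation. A fair comparison holds the second quantity steady.

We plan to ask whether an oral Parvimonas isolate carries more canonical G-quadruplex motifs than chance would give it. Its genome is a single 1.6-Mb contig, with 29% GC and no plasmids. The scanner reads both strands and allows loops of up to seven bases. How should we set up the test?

A motif count likewise has two contributors, the local supply of letters and their arrangement, and an ignored supply will be read as special arrangement. Local guanine content is our myelin density. Chance motifs climb steeply with it, so a genome-wide expectation makes a patchy genome look enriched.

Imagers can add a term to their regression, whereas we must build the control into the shuffle. Its scale can decide the result, because G-rich patches in low-GC genomes often reach a kilobase or more.

1. Make 1,000 whole-contig dinucleotide shuffles for reference.
2. Make another 1,000 within non-overlapping 1-kb windows, rejoined in order.
3. Scan all identically, and compute p = (1 + shuffles reaching the observed count)/1,001 for each null.
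4. Claim enrichment only from the windowed test.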